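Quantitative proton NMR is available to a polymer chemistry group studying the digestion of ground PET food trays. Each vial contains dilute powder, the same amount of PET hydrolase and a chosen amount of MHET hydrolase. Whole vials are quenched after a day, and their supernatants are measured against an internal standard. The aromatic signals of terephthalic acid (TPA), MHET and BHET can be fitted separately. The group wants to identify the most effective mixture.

Each product carries four aromatic protons. If their combined integral is I, and s moles of standard with h protons give integral S, the sample contains Ihs/(4S) moles of product. Scale this to the whole vial to obtain N. Conversion is then 192.2 g/mol × N divided by initial PET mass.

Hydrolyzing MHET merely transfers area into the TPA singlet, so a cleaner spectrum does not establish greater depolymerization. Only additional release from the plastic increases N.

That release accumulates over the entire incubation. Free helper can depress its rate immediately, even at low doses, but protects it from MHET inhibition only later. The early deficit must be repaid before any gain appears. Hence N can decrease with dose at 24 hours and develop an intermediate maximum only near 48.

Prepare separate vials for 12, 24, 36 and 48 hours at helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Divide each conversion by its same-age, helper-free counterpart, and take the highest quotient at the planned harvest. Experience elsewhere is inconsistent, so test that choice with another set of vials.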